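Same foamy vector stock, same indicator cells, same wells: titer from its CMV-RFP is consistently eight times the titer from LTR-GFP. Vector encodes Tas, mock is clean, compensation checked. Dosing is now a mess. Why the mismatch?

Most likely, the majority of your transduced cells make little or no Tas. Assuming LTR-GFP is the cells' indicator cassette, RFP only needs the vector's CMV promoter to fire, whereas GFP needs enough functional Tas to activate a separate, chromosomal LTR. Tas normally starts from the weak viral internal promoter, so silent or defective genomes can be red without turning the cell green. That can give a gap this large even with good indicator cells. Check your map, though: if Tas is linked to RFP through a 2A peptide, most red cells should be green.

Next I'd suspect that much of the indicator population has silenced or lost its reporter. The other candidate is RFP protein carried over in the stock, which inflates early counts. Also check that Tas and the LTR come from the same foamy virus, since cross-activation can be poor.

One plate should narrow this down. Run a dilution series on current and early-passage indicator cells, read at days 2, 4 and 7, and include a well with about 10 µM AZT. Separately, transfect the indicators with a matching, constitutively expressed Tas and a distinguishable marker. If most transfected cells stay GFP-negative, thaw or reclone the line. If GFP in the dilution series catches up with time, read later. Dim RFP that survives AZT and then fades suggests carryover, although foamy particles already containing DNA can partly escape AZT. If stable red-only cells turn green with added Tas, Tas is limiting, but don't call them latent without showing that the vector itself reactivates. PCR across the vector's tas region and remake the stock from verified plasmid if it is deleted. If your vector can replicate, spread will confound the later readings.

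Meanwhile, dose by RFP titer at a fixed time after the signal stabilizes, using wells with about 2 to 20% positives, and confirm with a short dose series on your target cells. Use GFP titer only if Tas activity is what the experiment needs. Report the GFP-positive share of red cells alongside the RFP titer, and remeasure it when the construct, cells or timing change. Your earlier experiments remain usable: for this stock, multiply GFP-based MOIs by eight to put them on the RFP scale.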